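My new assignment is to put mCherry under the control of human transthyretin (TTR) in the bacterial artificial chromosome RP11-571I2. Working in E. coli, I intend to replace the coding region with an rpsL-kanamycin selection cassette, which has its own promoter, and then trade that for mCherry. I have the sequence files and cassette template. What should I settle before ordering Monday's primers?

I should point the cassette against TTR. Copying the gene's direction looks harmless for a temporary insert, but in RP11-571I2 that design fails, whereas the reversed one gives stable clones, for reasons still unclear. I'll attach the upstream homology arm to the cassette's kanamycin end and the downstream arm to its promoter end. After PCR across both junctions, I'll retransform positives into DH10B, regrow them, and require a correct pulsed-field digest and streptomycin sensitivity. Then I'll swap in mCherry facing the same way as TTR, whose promoter must drive it.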